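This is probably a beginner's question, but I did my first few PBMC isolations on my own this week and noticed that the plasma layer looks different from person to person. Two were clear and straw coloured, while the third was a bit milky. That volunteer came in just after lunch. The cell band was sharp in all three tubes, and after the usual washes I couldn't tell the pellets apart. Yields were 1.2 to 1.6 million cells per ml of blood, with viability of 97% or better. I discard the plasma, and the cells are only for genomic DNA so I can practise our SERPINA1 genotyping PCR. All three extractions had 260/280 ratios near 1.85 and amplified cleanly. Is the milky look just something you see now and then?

Yes, it's common and nothing went wrong. The milky look is called lipaemia, and it comes from chylomicrons, the particles that carry fat from a meal through the blood. They scatter light and can cloud the plasma for several hours after eating, which fits your volunteer coming in after lunch.

It makes no difference to genotyping, because the fat leaves with the plasma and washes. Your yields are in the normal range, the viability is excellent and the DNA amplified cleanly, so use all three samples and keep your protocol as it is.

There's no need to ask volunteers to fast for this work. If you later want the plasma itself for assays, book morning draws before breakfast, since cloudiness can interfere with optical readings.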